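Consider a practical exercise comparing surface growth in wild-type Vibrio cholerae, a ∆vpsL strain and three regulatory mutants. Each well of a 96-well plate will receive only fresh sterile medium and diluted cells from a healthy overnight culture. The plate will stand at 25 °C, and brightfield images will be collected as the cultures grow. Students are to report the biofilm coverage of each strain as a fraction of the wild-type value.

Brightfield scoring assumes that the dark objects in a well are biofilm. That assumption needs testing when static V. cholerae cultures are infected with a lytic phage. With at least one such phage, certain biofilm-defective mutants, including those lacking the matrix polysaccharide VPS, form aggregates that wild type does not. In that setting, one checks whether an infected VPS-null strain receives a score and excludes its aggregates if it does.

Here the wells contain only healthy cells and fresh medium. The infection that brings on those aggregates is absent, so the usual scoring applies. An upper limit on object area would serve no such purpose and could discard large, real biofilms.

Correct the images for uneven illumination, choose one threshold, and apply it to all wells. Overlay several masks on the originals to confirm that faint biofilms are captured. Divide the masked area by the field area, average the replicate wells, and divide each strain's mean by the wild-type mean at the same time point. Treat ∆vpsL as the ordinary negative control, and count the thresholded biofilms without an area cap.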